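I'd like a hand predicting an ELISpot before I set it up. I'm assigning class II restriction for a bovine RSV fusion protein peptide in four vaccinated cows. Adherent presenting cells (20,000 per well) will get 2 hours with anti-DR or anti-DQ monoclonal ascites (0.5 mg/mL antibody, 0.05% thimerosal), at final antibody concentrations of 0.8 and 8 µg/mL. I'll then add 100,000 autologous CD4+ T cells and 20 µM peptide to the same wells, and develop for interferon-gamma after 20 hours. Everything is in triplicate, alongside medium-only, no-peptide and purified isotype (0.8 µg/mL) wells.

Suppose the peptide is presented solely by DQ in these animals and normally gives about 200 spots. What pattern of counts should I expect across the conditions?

Let's follow what enters each well. Reaching 8 µg/mL antibody dilutes the ascites only 62.5-fold. The stock's 0.05% thimerosal is 500 µg/mL, so we also get 8 µg/mL thimerosal, about 20 µM, or 2 µM at the lower dose. With no wash, the T cells sit in it for 20 hours.

Thimerosal attacks cellular thiols and impairs lymphocytes at low micromolar levels. Serum binds some, but we should expect 20 µM to be strongly toxic and 2 µM to be borderline. Could other ascites components suppress responses too? At 1.6% and 0.16% ascites, they are probably minor beside the preservative. Our purified isotype controls for neither.

So we expect about 200 spots with peptide alone or isotype, and near zero in medium-only and no-peptide wells. At 8 µg/mL, both anti-DQ and anti-DR will probably fall to near background, falsely suggesting that DR contributes. At 0.8 µg/mL, anti-DQ should be lower than anti-DR, but anti-DR may also fall well below 200, by an amount we can't predict without testing.

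Before running it, we should dialyse or protein G-purify the antibodies, match isotype doses, and include thimerosal-only and mitogen-plus-antibody controls. Then only anti-DQ should reduce the counts.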